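Agrobacterium is meant to carry reporter genes into cotton so that promoter activity can be measured. I read that it also turns on wound genes, more so with the strains giving most signal, though why strains differ is unknown. What I take from this is that gaining access to cells can stimulate them.

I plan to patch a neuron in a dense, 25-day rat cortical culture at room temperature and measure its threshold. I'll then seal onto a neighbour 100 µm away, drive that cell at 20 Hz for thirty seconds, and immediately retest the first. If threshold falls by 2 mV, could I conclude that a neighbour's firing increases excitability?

My second pipette, like the bacterium, is both a way in and a stimulus, and threshold is my reporter. Approach and sealing mechanically start a calcium wave that lowers responding neighbours' thresholds by about that much a minute or two later. I could credit the spike train with the pipette's work. Synaptic blockers wouldn't stop the wave, and input resistance wouldn't reveal it.

Cotton workers can choose a milder strain, but even zero pressure leaves me a weak response, so I need recovery time. I'll seal both cells, wait ten minutes from the last approach, confirm a steady threshold, and only then deliver the train.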